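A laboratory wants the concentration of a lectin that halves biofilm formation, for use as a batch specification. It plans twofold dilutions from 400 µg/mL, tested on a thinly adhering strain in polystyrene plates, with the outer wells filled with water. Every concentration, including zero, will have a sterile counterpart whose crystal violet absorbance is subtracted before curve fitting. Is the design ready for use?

Evaporation at the plate's edge is the familiar concern, but no samples occupy the outer wells. The less obvious feature is a correction that can rise with dose and is measured in the absence of cells. If cells suppress part of a background, subtracting all of it leaves a deficit. If that deficit grows with dose, it draws a plausible response curve by itself.

In this assay the background is dye held by added protein, probably as a coating on the well. Bacteria may digest the protein or compete with it for space. Call the extra staining in sterile wells I, and the fraction of it that persists in cultures f. The planned subtraction pushes each point down by (1 − f)I. Against a thin biofilm, that could pass for a halving, and batches would be certified for a potency they lack. The size of the error for this lectin is unknown.

The analysis must change, because protein can stain sterile wells more heavily than cultures, and its background need not be additive. Plot both raw series against concentration. Blank every culture with sterile medium plus buffer, and calculate D, treated minus buffer culture, at each dose across independent experiments. Report I as a separate interference curve. Provided that f lies between zero and one, the true effect lies between D − I and D, apart from sampling error. If that range leaves the halving concentration in doubt, establish it by counting viable attached cells before writing the specification.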